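S0859 is meant to reveal what sodium-bicarbonate transporters do in nerve cells by switching them off. At a working dose it can also block GABA-A receptors, the cells' main fast brake, so altered activity may have either source. Whenever a tool reaches two contributors, its effect cannot identify one.

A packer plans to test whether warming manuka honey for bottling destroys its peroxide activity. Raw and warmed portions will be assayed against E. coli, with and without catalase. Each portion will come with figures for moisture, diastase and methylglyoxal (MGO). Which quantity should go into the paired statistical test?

Using the blocker-sensitive response as the variable carries any unintended action straight into the statistics. The parts correspond as follows:

- Catalase is the tool, like S0859.
- Peroxide is its stated target, like the transporters.
- MGO is the other contributor, like the receptors.

Catalase can partly relieve inhibition by MGO alone. Warmed honey could therefore seem to retain peroxide activity that it has lost.

Run artificial honey matched to each portion's MGO, at identical dilutions, with and without catalase. Take growth delays from 24-hour curves, because sub-inhibitory manuka mainly prolongs lag, and omit wells that never grow. For each portion, calculate the hours rescued in real honey, then deduct those rescued in artificial honey. Compare raw with warmed portions on both figures, since the adjustment is unvalidated, and confirm any loss by measuring peroxide directly.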